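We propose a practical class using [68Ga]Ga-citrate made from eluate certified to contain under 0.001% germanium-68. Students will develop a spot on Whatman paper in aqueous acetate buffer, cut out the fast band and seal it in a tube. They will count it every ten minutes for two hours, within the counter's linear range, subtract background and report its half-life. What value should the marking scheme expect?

Long-lived germanium is the obvious concern, but at that certified level it cannot noticeably flatten a two-hour decay curve.

I also considered whether the band is a single substance, since things that migrate together are easily given one name. An oligonucleotide drug's albumin-sized peak in plasma, for instance, can persist without albumin, possibly because a similarly sized protein carries it. Here, some free gallium can run with the citrate at Rf 0.95 while the rest stays near 0.2. Reports are mixed, but anyone measuring purity should check with eluate alone and prefer iTLC-SG, adding an acid-citrate-dextrose strip for colloid.

For that overlap to matter, though, the species must differ in the property being reported. Your students report half-life, and both species contain the same nuclide, which decays at the same rate in either. Any mixture gives the same slope. Keep the paper method as proposed, and expect about 68 minutes.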